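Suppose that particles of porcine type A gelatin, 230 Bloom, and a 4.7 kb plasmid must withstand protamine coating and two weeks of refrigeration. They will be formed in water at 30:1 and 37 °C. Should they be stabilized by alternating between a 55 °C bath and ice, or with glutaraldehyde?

The first option applies heat to a material whose structure depends on temperature. Molecules that assemble while partly unfolded can pack differently, and gelatin combined with plasmid at 55 °C does give large, uneven particles, possibly because its helices have melted.

That penalty, however, concerns the temperature at which the partners first meet. Here they meet at 37 °C, and the particles already exist when they enter the hotter bath. With these materials at this ratio, thermal cycling improves stability, probably by gelling the complexes, and coated particles hold their size for about three weeks at 4 °C. Glutaraldehyde would add a risk of covalently binding the DNA.

Use the baths without lowering the temperature. Give four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, and then coat.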